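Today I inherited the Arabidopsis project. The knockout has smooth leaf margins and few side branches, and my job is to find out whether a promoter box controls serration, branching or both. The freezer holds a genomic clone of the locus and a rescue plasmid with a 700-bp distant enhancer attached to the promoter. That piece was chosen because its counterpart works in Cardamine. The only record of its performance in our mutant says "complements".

I should make a construct with several kilobases around the enhancer and test it against the inherited plasmid before touching the box. The genomic clone will supply both flanks.

"Complements" could mean that most plants regain serrations while only a few branch properly, and success in Cardamine doesn't tell me how much DNA Arabidopsis needs. If 700 bp only just supports branching, mutating the box might abolish it merely because I left out the surrounding DNA. That would look like a convincing dual function.

So I will raise independent transformants for each length beside wild type and the knockout, and keep two tallies: the share with restored serration and the share with restored branching. The box mutation goes into the version that best approaches wild type in both. If both traits then vanish, I will extend the enhancer and try again.

I am borrowing this reasoning from a single Lotus locus, so I can't assume its 5 kb is right here. Any claim of strict necessity will wait for an edit of the native box.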